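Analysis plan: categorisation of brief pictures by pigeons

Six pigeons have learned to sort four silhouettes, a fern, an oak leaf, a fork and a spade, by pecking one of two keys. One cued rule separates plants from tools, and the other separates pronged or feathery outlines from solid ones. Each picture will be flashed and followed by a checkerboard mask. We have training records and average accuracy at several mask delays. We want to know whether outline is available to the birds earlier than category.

We will first equalise detection of the four pictures, because calibrating average accuracy leaves differences between them hidden. If the fern and fork vanish more often, a bird can earn food by pecking their shared key whenever it sees nothing. This helps only the outline rule.

The birds will learn a present/absent task with half the trials blank. Pictures will be interleaved across delays spanning chance to ceiling, with mask position jittered. For each bird, picture and delay, we will calculate d′ = z(hit rate) − z(false-alarm rate) from the shared blanks and bootstrap its confidence interval.

We will adjust each picture's contrast and retest until detection is similar at intermediate delays. The remaining guessing gain, (c − 0.5)(b − a)/2, must be small beside the expected effect. Here a and b are the probabilities of seeing the two categories, and c is the proportion of unseen trials assigned to the first.

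Both rules will then use the same adjusted pictures and delays. Because this precaution is untested, we will retain detection sessions and inspect errors by picture.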